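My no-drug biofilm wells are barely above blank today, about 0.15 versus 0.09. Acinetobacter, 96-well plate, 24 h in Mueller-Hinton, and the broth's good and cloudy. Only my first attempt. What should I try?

I'd try LB or TSB first and rinse very gently. Cloudy broth shows that growth is fine, so the cells are either attaching poorly or coming off during washing. Assuming you're using crystal violet, these are the likely causes in order:

1. The medium may not suit attachment, as Mueller-Hinton gives weak biofilms with some strains. Compare it with LB and TSB, using 150 µL per well at OD600 0.05, without shaking.
2. Washing may be stripping the film. Pipette off the broth and rinse two or three times slowly down the wall, then air dry before staining.
3. You may be missing the ring at the air-liquid interface, where most Acinetobacter biofilm sits. Use 200 µL of 0.1% crystal violet for 15 minutes, rinse, and extract with 200 µL of 30% acetic acid. Read at 570 to 595 nm.
4. Your strain may be a weak former. Include a known producer, such as ATCC 19606, and try 30°C or 48 hours.

Test the three media with both strains on one drug-free polystyrene plate, with sterile blanks, and look before and after washing. A film that disappears points to rinsing, while a purple ring left after extraction points to recovery. If you shake your starter, add wells seeded from an unshaken one at the same OD. Static starters tend to give A. baumannii more biofilm on glass, though that may not hold on plastic. If only the reference strain stains, yours is the limitation, so try tissue-culture-treated plates or another isolate. Aim for roughly 0.5 or more before adding drugs.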